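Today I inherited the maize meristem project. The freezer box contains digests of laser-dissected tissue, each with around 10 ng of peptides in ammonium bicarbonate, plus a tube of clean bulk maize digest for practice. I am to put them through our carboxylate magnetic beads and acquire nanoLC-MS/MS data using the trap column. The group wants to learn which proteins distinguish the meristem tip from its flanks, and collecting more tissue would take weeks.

Most people would first run the beads with nothing added, then reach for SDS if recovery looked low. The plain procedure loses peptides, probably by adsorption, but SDS is a poor remedy because the amount I can get away with shrinks with the sample. Even 5% is manageable at 250 ng. At my 10 ng, only about 0.1% clears adequately, and 1% would broaden peaks and forfeit around three quarters of the identifications.

I will use polyethylene glycol instead, despite its reputation as a contaminant. It especially helps hydrophobic peptides and can lift signal above that of digest that was never cleaned.

First I will make a 2% stock in water from equal parts of PEG 200, 400, 600, 3000, 4000 and 8000. Putting 0.75 µL into 14.25 µL digest gives 0.1%, and this must happen before binding.

Next come 6 µL of washed beads (50 µg/µL, half hydrophilic and half hydrophobic) and 399 µL acetonitrile, making 95%. I will pipette to mix, leave the tube for 5 minutes, magnetize for 2 and draw off the liquid. After resuspending in two 500 µL acetonitrile washes, I will elute twice with 54 µL of 2% acetonitrile. The combined eluates get 10 minutes at 20,000 × g. I will then concentrate and acidify the supernatant, with 0.001% PEG 20,000 in the injection vial.

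The case for 0.1% over 0.01% is tentative, so the practice digest goes first. I will run 10 ng triplicates at both doses and at zero, alongside unprocessed material, and plot peak widths and log2 intensity ratios against retention time. A deficit late in the gradient would suggest that hydrophobic peptides are still escaping. The meristems will get the smallest fully effective dose. I should also tell the instrument manager that a little PEG survives and its long-term effects are unknown.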